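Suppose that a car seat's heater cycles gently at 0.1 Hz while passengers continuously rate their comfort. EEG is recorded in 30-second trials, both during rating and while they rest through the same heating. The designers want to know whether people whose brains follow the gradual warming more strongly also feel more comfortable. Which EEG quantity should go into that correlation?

Anything repeating every ten seconds can contribute at 0.1 Hz and its multiples. Write each Fourier component as slow response + transients + task contribution + noise. Rating adds harmonics with slowly cycling tones and might with warmth, so summing could inflate the first term's estimate.

Suppress the second term: subtract each trial's 0.5-second moving mean, then add that mean back after 2-second median and Gaussian (1-second half-maximum width) filtering. Score log power at 0.1 Hz minus its two neighbors' mean. Correlate that with comfort, using resting trials if rating shifts it, and report rating-dependent harmonics separately.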